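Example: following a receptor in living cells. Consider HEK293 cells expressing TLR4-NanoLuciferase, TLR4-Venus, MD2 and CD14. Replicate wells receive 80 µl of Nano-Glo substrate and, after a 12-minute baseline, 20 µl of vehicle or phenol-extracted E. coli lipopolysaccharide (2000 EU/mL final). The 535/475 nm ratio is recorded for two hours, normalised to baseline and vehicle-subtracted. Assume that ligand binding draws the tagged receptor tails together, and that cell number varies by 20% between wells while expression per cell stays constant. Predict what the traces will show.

The signal begins when NanoLuciferase oxidises its substrate. The resulting energy either leaves as blue light, read at 475 nm, or passes to a Venus within roughly 10 nm and emerges near 535 nm. Drawing the receptor tails together increases the transferred share. Donor light spilling into the 535 nm channel adds a nearly constant offset, while donor–donor pairs and receptors retained inside the cell contribute light without a ligand-dependent change. These reduce the fractional response without reversing it.

Cell number could appear to matter, since 20% more cells give about 20% more light. With expression per cell constant, however, receptor density and transfer efficiency are unchanged, so both channels scale together and the factor cancels in the ratio. Ligand depletion would break that cancellation only if receptors consumed much of the dose. At roughly 200 ng/mL, or tens of nanomolar, lipopolysaccharide should comfortably exceed the receptors in a well.

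Substrate decay over two hours, and dilution from 80 to 100 µl, can also change brightness. Again, both channels draw on the same reaction and change together. Baseline normalisation removes starting offsets, and vehicle subtraction removes shared injection effects and drift. Fading would distort the ratio only if counts approached detector background, which is unlikely with so bright a donor, although late points may be noisier.

The corrected traces should therefore lie near zero during the baseline, then rise after lipopolysaccharide addition, probably over minutes to tens of minutes, towards a modest plateau. Vehicle wells should scatter around zero. Replicates will differ by about 20% in raw luminescence, but their corrected traces should overlap within noise, with the rise reflecting closer proximity of the tagged receptor tails.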